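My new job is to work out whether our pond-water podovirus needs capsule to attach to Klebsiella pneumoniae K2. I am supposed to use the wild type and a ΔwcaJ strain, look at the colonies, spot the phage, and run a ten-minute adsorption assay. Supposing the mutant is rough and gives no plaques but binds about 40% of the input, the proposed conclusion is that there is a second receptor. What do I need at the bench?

The whole argument rests on one single-gene knockout whose capsule loss is judged by eye. In strain K7, ΔwcaJ looks rough and resists GH-K3 plaquing, yet it keeps high-molecular-weight polysaccharide and binds most of that phage within an hour. Another rough mutant barely binds. Labs don't all see the same thing, so I must find out what our strain does.

Above all, I need a knockout of a different capsule gene. I'll incubate both at 37°C and 2 × 10⁹ CFU/ml, with one phage per hundred cells, and compare free phage with a no-cell tube at 10 and 60 minutes. That 40% could roughly double. I'll sample wild type before its first burst.

For any binder, I'll run a cleaned hot water-phenol extract beside wild type on 12% SDS-PAGE and stain with alcian blue. A high band wouldn't prove capsule, so my first follow-up would be a capsule-specific depolymerase, watching both band and binding.

I'll request the second knockout today and hold the receptor claim until these results are in.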